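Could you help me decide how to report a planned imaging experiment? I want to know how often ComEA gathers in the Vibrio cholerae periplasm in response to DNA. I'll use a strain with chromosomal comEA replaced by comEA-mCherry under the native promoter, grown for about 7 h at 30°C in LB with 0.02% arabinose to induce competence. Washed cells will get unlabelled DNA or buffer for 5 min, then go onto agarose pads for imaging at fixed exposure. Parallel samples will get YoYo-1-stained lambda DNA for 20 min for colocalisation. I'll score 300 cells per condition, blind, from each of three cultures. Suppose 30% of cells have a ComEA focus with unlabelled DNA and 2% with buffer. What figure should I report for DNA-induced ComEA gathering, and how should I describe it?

If this figure misled me despite a clean buffer control, where would I look? I'd first suspect mCherry, since every sample carries it. But it is essentially monomeric, folds well in the periplasm and is expressed here from the native promoter. Spontaneous aggregates should also appear with buffer, where only 2% of cells have foci. The tag would have to cause clustering only when DNA arrives, which is much less plausible than a DNA-binding protein collecting on its substrate. Near-normal transformation frequency against the untagged parent would add reassurance.

Could YoYo-1 distort binding or uptake? It could, but my number comes from unlabelled DNA. I'd use the stained, 20-minute samples only as evidence that foci coincide with DNA.

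Then I consider timing. Foci can form and disperse, so a snapshot may miss some responding cells. That limits my wording without undermining the comparison.

I'd report a DNA-induced increase of 28 percentage points, with a confidence interval from the three paired culture differences: "After 5 minutes with DNA, 30% of competence-induced cells showed a ComEA-mCherry focus, compared with 2% in buffer." I'd give the DNA concentration and delay before imaging, and describe this as the prevalence of DNA-induced foci at that time, rather than an uptake rate or transformation frequency.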